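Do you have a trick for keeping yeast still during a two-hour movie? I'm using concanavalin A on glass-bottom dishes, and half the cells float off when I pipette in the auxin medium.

Most likely the jet from the pipette is shearing them off, so add the auxin without exchanging the medium. Start with 1 mL in a 35 mm dish, then slowly run 1 mL of prewarmed medium containing twice the final auxin concentration down the wall.

If gentle addition still lifts them, suspect the coating. Spread 50 to 100 µL of freshly thawed concanavalin A at 1 to 2 mg/mL on the glass, leave it for 20 to 30 minutes, rinse with water and air dry. Include about 1 mM each of calcium and manganese chloride, which it needs for binding, and avoid phosphate buffer, which precipitates them. If the solution beads up, first plasma clean the glass or treat it with 1 M NaOH for 15 minutes and rinse well.

YPD also interferes with binding, so wash log-phase cells into synthetic medium. Let 200 µL at an OD600 of about 0.2 settle for 10 to 15 minutes, then rinse gently twice, so you choose fields containing only firmly attached cells.

Try a mock addition on a spare dish. Loss near the pipette points to shear, while loss everywhere points to poor adhesion. New daughters may drift even with a good coating, so if you need to follow them, use a microfluidic chamber such as a CellASIC plate.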